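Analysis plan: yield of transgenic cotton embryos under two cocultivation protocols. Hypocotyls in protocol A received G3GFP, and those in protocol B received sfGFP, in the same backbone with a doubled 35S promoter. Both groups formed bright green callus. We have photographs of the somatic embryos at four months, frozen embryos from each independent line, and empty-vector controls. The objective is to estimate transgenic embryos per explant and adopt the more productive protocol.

Fluorescent embryo counts will not serve as the endpoint, because protocol is confounded with reporter. G3GFP turns pale during cotton somatic embryogenesis, whereas sfGFP and Clover stay bright under the same promoter. Counting green embryos could therefore penalize protocol A even if the true yields were equal.

**Primary analysis.** We will test embryos from both groups by transgene PCR, sampling without regard to brightness. For each line, we will multiply its embryo count by its PCR-positive fraction. These products will be summed within each protocol and divided by the number of starting explants.

**Reporter validation.** We will regenerate several independent lines of both constructs under one protocol and image callus and stage-matched embryos at fixed settings. At each stage we will calculate:

R = (G3GFP signal − empty-vector signal) / (sfGFP signal − empty-vector signal).

A fall in R across lines will implicate the variant. Doubled 35S can drive strong signal in four-month embryos, so we will investigate the promoter or tissue if both reporters fade.

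**Limits.** Existing rankings are qualitative and come from one cultivar, so we will apply no brightness correction. Any repeat comparison will use sfGFP in both groups.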